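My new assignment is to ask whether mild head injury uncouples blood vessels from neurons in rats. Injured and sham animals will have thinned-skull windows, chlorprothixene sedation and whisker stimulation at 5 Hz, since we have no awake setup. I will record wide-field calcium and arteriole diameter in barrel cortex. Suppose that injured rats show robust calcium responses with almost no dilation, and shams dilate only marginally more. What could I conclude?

Active neurons beside unresponsive vessels would look like the very uncoupling I am seeking. Yet every animal will also carry a drug, and a drug that acts on the output of a pathway can produce that picture unaided. It can also squeeze two groups so near to zero that their real difference vanishes.

The shams are the giveaway. If they hardly dilate, I can neither attribute the flat traces to injury nor call the injury harmless because the gap is small.

In mouse auditory cortex, chlorprothixene can nearly erase evoked dilation while wide-field calcium looks close to normal. The mechanism is unsettled, and labs don't all agree even in mice. For rat barrel cortex it is only a suspicion, though enough of one to withhold a conclusion.

I'll therefore compare uninjured rats under chlorprothixene with others under isoflurane alone. In mice, about 1% gives a delayed but preserved or larger dilation, with blunting reported beyond roughly 1.5%. I'll take 1% as a starting point and verify that it holds rats adequately. After baseline diameter settles, I'll record long traces with and without stimulation. If the sedative is responsible, clear dilation should appear only without it. I'll start the injury comparison once shams respond convincingly, using that one regimen for both groups.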